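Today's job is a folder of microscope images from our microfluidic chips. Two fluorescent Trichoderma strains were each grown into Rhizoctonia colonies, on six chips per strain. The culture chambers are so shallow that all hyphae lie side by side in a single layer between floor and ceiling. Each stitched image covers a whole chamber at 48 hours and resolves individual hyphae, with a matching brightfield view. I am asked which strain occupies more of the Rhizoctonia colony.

My first thought is to measure area, so I should ask whether anything could escape the image. On an agar plate it could, since Trichoderma may slip under a colony or thicken over the same patch. There I would harvest the whole colony and count Trichoderma DNA copies by qPCR.

These chambers hold only one layer, though. Nothing can grow underneath or pile on top, and closer packing appears as additional resolved hyphae. Area will do.

I will hide the strain labels and outline each Rhizoctonia colony in brightfield. Next I will subtract the fluorescence background and threshold the Trichoderma hyphae, checking the masks against brightfield so that a brighter strain does not appear wider. Occupancy is 100 × Trichoderma hyphal area inside the outline/total area inside the outline.

That gives me one value per chip and six per strain. I will plot them all and report the difference in means with its confidence interval, described as occupancy in these chambers at 48 hours.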